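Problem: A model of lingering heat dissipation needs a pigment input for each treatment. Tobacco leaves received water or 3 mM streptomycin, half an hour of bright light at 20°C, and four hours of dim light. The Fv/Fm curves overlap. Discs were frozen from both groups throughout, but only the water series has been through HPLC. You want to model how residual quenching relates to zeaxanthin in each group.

Solution: Run the streptomycin discs before fitting anything. Reusing the water curve is likely to give the model too little zeaxanthin for treated leaves, which distorts any estimate of quenching per unit of pigment.

The shortcut looks safe because fluorescence agrees and zeaxanthin epoxidase is encoded in the nucleus. Yet streptomycin can slow epoxidation without any additional drop in Fv/Fm. Its action seems to be indirect, perhaps through stalled photosystem II repair, although that link is unproven.

1. Quantify violaxanthin (V), antheraxanthin (A) and zeaxanthin (Z) in both groups at every time point.
2. Compute the de-epoxidation state, DEPS = 100 × (Z + 0.5A)/(V + A + Z).
3. Compare the peaks and then the declines. Equal peaks with a slower fall under streptomycin indicate reduced epoxidation.
4. Fit each group using its own measured pigments, carrying their uncertainty into the model.

Allow for a DEPS gap of roughly ten percentage points late in recovery. Evidence for that size is limited, so check that your replicates can resolve it before merging the inputs.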